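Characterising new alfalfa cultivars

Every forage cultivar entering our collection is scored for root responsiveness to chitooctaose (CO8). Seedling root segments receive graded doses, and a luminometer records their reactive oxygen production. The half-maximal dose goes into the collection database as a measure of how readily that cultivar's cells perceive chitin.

Keep 1 mM acetazolamide on the roots from 30 minutes before dosing until recording ends.

1. Preincubate in it to curb chitinases. Alfalfa's relative Medicago truncatula can break down about half its CO8 within ten minutes, which mimics poor perception.
2. Add it to the CO8 solutions as well, because washed roots can go on secreting enzymes.
3. Log EC50s with inhibitor and with matched solvent alone, since protection is imperfect and any shift must be measured.
4. Compare CO8 survival in both baths by MALDI-TOF, because the benefit in alfalfa is uncertain.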